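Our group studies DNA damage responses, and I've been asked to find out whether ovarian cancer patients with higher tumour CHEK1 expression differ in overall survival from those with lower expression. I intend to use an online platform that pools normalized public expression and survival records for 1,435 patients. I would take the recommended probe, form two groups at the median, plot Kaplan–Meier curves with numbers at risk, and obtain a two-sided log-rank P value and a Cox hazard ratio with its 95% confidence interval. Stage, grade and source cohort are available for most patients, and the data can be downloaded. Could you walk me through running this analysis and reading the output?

Let's start with what we are comparing: the death rate over follow-up in roughly 717 patients above the CHEK1 median and roughly 717 below it, provided all have usable records. Our precision depends on the number of deaths. If about half have died, the 95% interval will extend roughly 15% either side of the hazard ratio.

Could our dividing line manufacture a difference? That becomes a serious problem when we try many thresholds and keep the best. We have chosen the median in advance, so the false-positive rate is not inflated, and shifting the line slightly would reassign only a small share of patients. The main cost is some lost power. We just need to leave any automatic best-cutoff option switched off.

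We also have pooled cohorts, which can differ in both measured expression and prognosis. To create a spurious association, those differences would have to line up substantially despite normalization. Nothing given suggests that they do, and the download lets us check by stratifying on cohort. Adding stage and grade then tells us whether CHEK1 carries information beyond those features.

So we run it as planned. We select the recommended probe, overall survival and the median split, then record the probe ID, filters, patient count and deaths. We confirm that low expression is the reference group. On the plot, the higher curve means better survival, and the numbers at risk show where the tails become too sparse to trust. A hazard ratio of, say, 1.25 would mean a 25% higher death rate with high CHEK1, while 0.80 would mean a 20% lower rate, read as an average over time if the effect varies. An interval excluding 1, normally alongside a log-rank P below 0.05, supports a survival difference. An interval spanning 1 shows which effect sizes remain plausible. We report this as a prognostic association, with the adjusted estimate beside it.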